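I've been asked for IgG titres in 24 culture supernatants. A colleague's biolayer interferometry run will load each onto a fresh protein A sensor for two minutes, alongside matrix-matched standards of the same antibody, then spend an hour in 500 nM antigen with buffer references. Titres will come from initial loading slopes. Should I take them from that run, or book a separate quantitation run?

A reversibly attached layer is going into a new solution for a long time, which makes me pause. If it comes off, later readings no longer represent what was loaded. Some antibodies do leave protein A faster once antigen binds, and because buffer references miss the extra loss, the plateaus come out falsely low.

To bias my titres, though, that release would have to precede or overlap my measurement. My slopes are recorded before the sensors enter antigen, and no sensor is reused. Even heavy shedding afterwards cannot change them.

I'll use the shared run, fit the initial slopes and read the titres from the standard curve.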